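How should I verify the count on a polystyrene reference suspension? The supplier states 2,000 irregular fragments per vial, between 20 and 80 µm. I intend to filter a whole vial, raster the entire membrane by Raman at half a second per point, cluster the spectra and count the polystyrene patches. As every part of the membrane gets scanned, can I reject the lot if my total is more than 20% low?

Not on that total alone. Scanning the whole membrane does not mean counting everything on it. For polylactide, this sort of raster picks up only around half as many particles as measuring them individually, and visible ones can come out shrunken or split. Polystyrene might fare better, and labs do not all see the same loss, but anything similar would swamp your 20% tolerance.

Make the count from darkfield photographs instead. Use enough membranes to keep fragments from touching, since optical counts also fall when they do. At 2 µm per pixel, a round 20 µm fragment covers about 80 pixels, safely over the 50 you need. Check your detection settings against a few images counted by hand. Then aim at the middle of every fragment, acquire for about 20 seconds, and confirm polystyrene by library search. Keep a separate tally of unidentified objects.

Also raster a few of the same fields and compare them fragment by fragment. Adopt the raster for future lots if the disagreement is small beside your tolerance, and judge this lot on the individually confirmed count.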